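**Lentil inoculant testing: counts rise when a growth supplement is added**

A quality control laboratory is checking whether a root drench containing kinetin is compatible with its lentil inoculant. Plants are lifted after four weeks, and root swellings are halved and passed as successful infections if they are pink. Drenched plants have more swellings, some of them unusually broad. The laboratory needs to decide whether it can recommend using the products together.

**Possible cause**

Kinetin is a cytokinin, and cytokinins can induce pseudonodules that contain no rhizobia. In chickpea given benzylaminopurine, these can become pink as they mature. Evidence for that colouring is limited to qualitative observations in chickpea, so it may not occur in lentil. Validate colour against stained cells before relying on it, because false positives could conceal harm to nodulation. Broad shape is merely suggestive, and neither peripheral vasculature nor nitrate suppression separates the two structures.

**Action**

1. Raise three reference groups to the usual harvest age: drench without inoculant (negative), inoculant with the drench's solvent (positive), and solvent alone (contamination control).
2. Count every swelling on the test plants. Select all of them, or a random sample from each plant, without regard to appearance.
3. Note each interior's colour and cut central sections, including from pink specimens. Use a vibratome at 100 micrometres with 3% agarose. Razor sections are acceptable once they distinguish the references.
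4. Stain in 0.05% toluidine blue, pH 4.4, optimising the time on reference material.
5. Mark structures as infected if the centre holds large cells with dark purple contents. Mark them as uninfected if several sections contain just smaller cells with clear interiors. Disregard walls, and enter decayed structures as unscorable.
6. When sampling, multiply each plant's total by its own infected fraction. Do not reuse a fraction across treatments.

**If uninoculated plants have swellings**

Collect about ten from different plants. Surface-sterilise for five minutes in 1% sodium hypochlorite, rinse, crush and plate on rhizobial medium at 28°C, running true nodules in parallel. Colonies may be other bacteria, so test whether they nodulate sterile-grown lentils without cytokinin.

**Decision**

Compare infected nodules per plant with and without the drench. Resume colour scoring only if references and sections show that it tracks infection for this cultivar and dose. Any claim about nitrogen fixation requires its own assay.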